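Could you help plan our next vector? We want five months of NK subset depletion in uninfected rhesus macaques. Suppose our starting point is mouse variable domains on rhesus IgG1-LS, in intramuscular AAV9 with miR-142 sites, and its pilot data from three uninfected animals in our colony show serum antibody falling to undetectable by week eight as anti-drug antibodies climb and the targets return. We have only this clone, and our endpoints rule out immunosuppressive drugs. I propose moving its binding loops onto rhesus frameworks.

Go ahead with the graft. Grafting is premature when mouse origin is the only argument for it, since an unchanged chimera can sometimes persist. Your pilot already answers that question for this construct in matching animals: antibody disappears as anti-drug antibodies rise, and depletion ends. There is no reason to repeat it.

With another clone and immunosuppression both unavailable, grafting is the remedy to try. Transfer the binding loops to closely matched rhesus frameworks, select a version that retains binding, and package it in your existing cassette. Then dose fresh AAV9-seronegative animals and follow your usual sampling schedule.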